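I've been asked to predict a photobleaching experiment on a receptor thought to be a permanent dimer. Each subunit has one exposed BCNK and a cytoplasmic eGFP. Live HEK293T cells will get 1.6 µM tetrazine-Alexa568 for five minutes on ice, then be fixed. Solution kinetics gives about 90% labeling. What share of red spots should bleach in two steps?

That 90% describes the same ingredients in a different physical setting. A forecast moved like that keeps its old setting's advantages, whether or not they survive. Cast gelatin-based gels similarly overpredict the stiffness of gels printed in a particle bath, probably because trapped particles leave pores.

Solution is my casting, and the cell is my print. At 90%, with subunits reacting independently, I'd expect about four-fifths of visible spots to show two steps. Any shortfall would tempt me to report monomers.

On these cells, though, a burst lasting one or two minutes can give way to a slow climb, leaving about 20% labeled. Then only one visible dimer in nine would carry two dyes. More dye risks the cells, and neither waiting nor warming gains much.

Labs disagree on yields, so one in nine is provisional. I'll calibrate both fluorophores' brightness, using dye already reacted with BCNK, and count molecules in the same membrane region. Dividing the eGFP count by 0.8 allows for dark copies. From the measured labeled fraction p, I'll predict a two-step share of p/(2 − p).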